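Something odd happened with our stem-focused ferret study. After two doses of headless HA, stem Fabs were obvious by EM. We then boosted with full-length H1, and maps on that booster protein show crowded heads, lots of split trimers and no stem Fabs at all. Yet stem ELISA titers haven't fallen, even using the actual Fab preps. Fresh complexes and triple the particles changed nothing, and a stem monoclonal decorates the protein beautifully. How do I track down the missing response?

Look in the split trimers first. The stem Fabs are evidently still in your preps, and my best bet is that they're bound to HA that has fallen apart. The boost may have raised antibodies against the head interface, which can pry trimers open. Those particles then get lost at SEC or classification, taking their stem Fabs with them. Your monoclonal shows that the stem is intact on its own, but not what happens in the polyclonal mixture.

The quickest test is to complex the post-boost Fabs with the headless immunogen, using pre-boost Fabs as a positive control. Because that antigen is small and awkward to align, a full-length HA with an unfamiliar head and a group 1 stem, such as chimeric H6/1 or H5, may map better, although interface antibodies can cross-react. Start with about 10 µg HA and 0.5 to 1 mg Fab. If stem density returns, the head response was hiding it.

To find out how, add your stem monoclonal as a Fab to the booster HA with and without post-boost Fabs. Sample at about 15 minutes, two hours and overnight, and stain both the unfractionated mixtures and the later SEC fractions. Pick without trimer templates and keep the small classes. Progressive loss of stem-decorated trimers, with decorated protomers appearing, points to disassembly. In that case, shorten the incubation or use HA stabilized by interprotomer disulfides or light crosslinking, checking afterward that the monoclonal still binds.

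If intact trimers keep the monoclonal, the likelier problem is that head Fabs now dominate the pool and the alignment, obscuring low stem occupancy. Deplete with immobilized monomeric H1 head, which should also remove interface binders, then remap and classify with a mask around the stem.

Should that fail, affinity purify the stem antibodies on headless HA and map those directly. Use a different trimerization tag or scaffold from the immunogens, both here and in your ELISA, so anti-tag antibodies can't pass for a stem response.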